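Can an experiment push cells too hard to learn what they need? Prostate cancer cells on an androgen blocker gather RNA and protein into granules when mildly stressed, and do so more slowly if the androgen receptor is knocked down. Severe stress erases the delay, probably by making the receptor's help unnecessary. A forceful enough trigger can make a real influence invisible.

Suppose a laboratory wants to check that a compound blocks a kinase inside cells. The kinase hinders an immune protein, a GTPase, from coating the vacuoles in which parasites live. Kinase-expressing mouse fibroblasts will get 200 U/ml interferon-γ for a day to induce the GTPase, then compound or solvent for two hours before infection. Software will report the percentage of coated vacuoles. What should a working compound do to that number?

Here again the trigger is strong, and a response near its maximum has little room to reveal what modifies it. Interferon takes the place of stress, probably producing so much GTPase that vacuoles become coated despite the kinase. Blocking the kinase may then change nothing visible, and a useful compound could be discarded.

Routine induction can hide the kinase's effect, and a tally of coated vacuoles can miss large changes in how much each carries. The laboratory should first dilute the interferon until coating is just reliably detectable. About 0.3 U/ml is a starting point, though the evidence is slim. It should then identify vacuoles independently of the GTPase stain and measure the brightness of each at a fixed, unsaturated exposure. At a dose where active kinase dims them relative to an inactive version, a working compound should restore their brightness.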